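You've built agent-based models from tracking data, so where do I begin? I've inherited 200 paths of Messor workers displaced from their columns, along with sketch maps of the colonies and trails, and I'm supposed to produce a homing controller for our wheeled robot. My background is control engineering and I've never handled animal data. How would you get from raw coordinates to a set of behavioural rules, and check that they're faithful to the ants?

Begin by plotting every path over its colony map. Column-foraging Messor can rely heavily on trails, so establish whether yours head for the nest, return to the trail, or follow the compass course that would have led home from the capture point. The last indicates path integration.

- Put paths and maps in one coordinate frame, recovering capture points, release points and whether each ant was homebound. Treat sketched bearings as approximate.
- Remove tracking jumps and resample at about two body lengths for headings, because jitter in stationary ants creates false turns. Keep pauses separately.
- Calculate speed, turning angle and bearing error to each candidate goal. Hand-label twenty paths, then fit hidden Markov models with two to four states to the time-sampled tracks, using momentuHMM in R.
- Where a column bends, compare headings before and after the first sharp turn with each leg's homeward bearing before labelling it search. Displaced Veromessor can retrace two legs in order, often turning early, so judge by bearing rather than distance. If yours do too, the controller needs a waypoint.
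- Fit a steering law and switching rule per state. Start with turn rate proportional to the sine of heading error plus noise, followed by widening search loops, using only inputs an ant could sense.

To check fidelity, hold out whole colonies and simulate complete paths from their release points. Compare distributions of initial heading, distance before searching and search spread, with a correlated random walk as the baseline to beat.

Add the robot's turning limits and odometry noise last, so you can distinguish modelling errors from hardware constraints.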